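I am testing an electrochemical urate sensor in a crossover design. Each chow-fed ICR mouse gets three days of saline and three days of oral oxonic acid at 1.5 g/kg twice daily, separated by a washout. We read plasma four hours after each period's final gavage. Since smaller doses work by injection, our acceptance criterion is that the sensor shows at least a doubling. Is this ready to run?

You could reject a working sensor, since urate on that schedule can stay near the saline value, apparently because some uricase remains active. Injections cannot set your criterion, and oral results vary among laboratories. First measure both periods by HPLC at one, two, four and eight hours after dosing, then judge the sensor by agreement with HPLC.

For higher samples, try adding 1.5 g/kg inosine to every gavage, expecting only around 120 µM. A precursor is not always necessary: Kunming mice can respond to a week of oral inhibitor at 250 mg/kg daily, though the accompanying kidney injury would complicate a crossover.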